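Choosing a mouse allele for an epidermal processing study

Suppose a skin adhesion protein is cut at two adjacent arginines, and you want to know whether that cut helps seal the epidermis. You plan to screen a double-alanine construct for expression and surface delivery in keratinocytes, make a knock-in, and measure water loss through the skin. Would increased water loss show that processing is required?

Possible problem: The substitution could disable the protein without changing its appearance. In mouse intestine, EpCAM R80A/R81A has normal abundance and localization but produces knockout-like leakage and death within about three weeks. R80Q and R80L block most excess cleavage with milder, later disease. It isn't known whether a skin substrate carries the same risk.

Prevention: Begin by replacing only the arginine just before the cut, for example with glutamine. Blot it beside wild type after co-expression with the protease. Alter the neighbor, conservatively, only if cleavage remains strong.

Check: Compare homozygotes, wild-type littermates, substrate knockouts and protease knockouts for survival, skin histology and water loss. If the knockouts look alike, find a readout that separates them. Blot epidermis too, because resistance in culture can exceed resistance in tissue.

Action: A protease-knockout pattern supports your idea but falls short of proving it. A substrate-knockout pattern cannot separate lost processing from lost function. Retire any allele with that pattern, and otherwise continue with the resistant single mutant.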